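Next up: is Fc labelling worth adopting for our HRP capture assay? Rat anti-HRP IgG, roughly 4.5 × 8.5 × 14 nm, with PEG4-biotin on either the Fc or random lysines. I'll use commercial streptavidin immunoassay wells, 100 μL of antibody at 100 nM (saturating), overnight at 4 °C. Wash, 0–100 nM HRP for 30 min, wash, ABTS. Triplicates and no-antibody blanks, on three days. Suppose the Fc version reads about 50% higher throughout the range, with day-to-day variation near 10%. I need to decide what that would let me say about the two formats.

Your ABTS signal responds to active HRP left in the well after washing. HRP stuck to the plate would give the same colour, but your no-antibody blanks measure that, and it should be common to both formats. If Fc labelling offered no benefit, the corrected curves would overlap within about 10%, rather than separate by 50% on each day.

Crowding deserves a thought, since antibodies this size could shield one another on a saturated surface. However, their arms are flexible, HRP is only about 44 kDa, and both formats are loaded as you would actually use them. Any shielding is therefore part of their real performance. It could change the size of the advantage at lower loading, but it would not invalidate this comparison.

The other risk is attributing the gain to orientation. With no orientation benefit at all, you could see the same curves if more Fc-labelled antibody fitted on the surface, or if lysine labelling inactivated some sites. Saturating both surfaces does not guarantee equal antibody amounts. A constant ratio across the range, including any plateau, points to more working sites with similar apparent affinity, without saying why there are more.

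You could say that your Fc-labelled preparation gives about 1.5 times the HRP capture signal under these conditions, comfortably beyond day-to-day variation. That is worth adopting if the extra signal justifies the labelling cost and effort. You would only need to measure immobilised antibody if you wanted to claim greater activity per molecule.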